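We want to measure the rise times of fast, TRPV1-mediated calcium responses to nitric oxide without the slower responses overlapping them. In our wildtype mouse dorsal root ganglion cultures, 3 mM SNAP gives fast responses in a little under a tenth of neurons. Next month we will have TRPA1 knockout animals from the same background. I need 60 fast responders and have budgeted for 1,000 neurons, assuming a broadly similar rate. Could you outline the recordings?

You can plan from your wildtype rate. That assumption can fail badly when TRPV1 is deleted and the readout is the slow TRPA1 response to SNAP, which may nearly vanish despite surviving acute TRPV1 blockade and despite continued responses to mustard oil. Your animals lack TRPA1 and retain TRPV1. The dependence appears to run only one way, and fast responses largely survive TRPA1 deletion, so an ordinary design is appropriate.

1. Keep your budget. The number of cells required is the desired responder count divided by the response fraction. With a slightly cautious planning value of 0.07, you need 60/0.07, or about 860 neurons. A thousand leaves some room for losses. Draw them from several mice.

2. Record a stable baseline and apply 3 mM SNAP for five minutes, sampling quickly enough to resolve the rising phase. Run wildtype coverslips on the same days, and finish with a viability stimulus such as ATP.

3. Build a histogram of fold changes and use the first minimum above the background peak as your threshold. Accept onsets within about the first minute as fast, provided your latency distribution supports that division.

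4. Verify the channel on a few coverslips by starting 1 µM BCTC three minutes before SNAP. The fast responses should disappear.

5. Report rise time, amplitude and percentage responding for each animal. Use the same definition of rise time throughout, such as the interval from 10% to 90% of the peak.

6. Update the cell budget after your first preparation. Evidence on these knockouts is limited and differs among labs and agonists, so check that the fast rate and response size hold in your cultures.

You have no reason to add a sensitizing treatment or to order many more animals. Go ahead, and read the fast, BCTC-sensitive responses as TRPV1 responses.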